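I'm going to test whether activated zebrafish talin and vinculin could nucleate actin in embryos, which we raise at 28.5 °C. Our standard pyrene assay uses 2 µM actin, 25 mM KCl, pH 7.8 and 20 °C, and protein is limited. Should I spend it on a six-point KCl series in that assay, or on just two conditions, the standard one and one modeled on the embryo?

Best answer: A series looks more rigorous, but it walks one variable toward the animal while holding the rest somewhere else. When variables offset one another, the cutoff you find belongs to those fixed settings. Rising salt could extinguish your signal and persuade you that nucleation is impossible in embryos.

The better-characterized talin-vinculin pair is inactive as a nucleator by 75 mM KCl in your standard assay, yet strongly active in 100 mM at 37 °C and pH 7.0, probably because easier actin assembly provides more nuclei. Whether fish proteins recover similarly needs checking.

Take the two conditions. Match salt, temperature and pH to the embryo together, using 28.5 °C and your best estimates of its cytoplasmic pH and ionic strength. Adjust the buffer at that temperature. Keep the 25 mM assay as your test that the complex is active, and compare each condition with its own actin-only curve.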